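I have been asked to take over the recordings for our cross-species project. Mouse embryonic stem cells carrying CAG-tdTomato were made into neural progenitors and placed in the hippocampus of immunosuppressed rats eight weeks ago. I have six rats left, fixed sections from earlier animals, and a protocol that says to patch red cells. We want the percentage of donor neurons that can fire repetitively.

Red cells will only answer that if donor neurons stay red. Transgenes can shut down during differentiation, and if the most mature neurons go dark, I will underestimate firing. Evidence for that bias is thin, so I need to measure it here.

Above all, I need a donor label that doesn't depend on tdTomato. I'll validate a mouse-specific antibody on ungrafted rat tissue, then combine it with NeuN and DCX. With red hidden, I'll pick donor neurons, and only then score their native fluorescence against what I can see in live slices. That gives each rat's targetable fraction, f, and shows whether mature cells are dimmer. I should also check that the starting cells were uniformly red and whether they fade in culture.

If v is the proportion of visible neurons firing repetitively, the overall proportion lies between f × v and f × v + 1 − f, before sampling error. To narrow that, I'll patch dim and dark cells too, dye-fill them and confirm their origin. Until then, my percentage describes tdTomato-positive neurons.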